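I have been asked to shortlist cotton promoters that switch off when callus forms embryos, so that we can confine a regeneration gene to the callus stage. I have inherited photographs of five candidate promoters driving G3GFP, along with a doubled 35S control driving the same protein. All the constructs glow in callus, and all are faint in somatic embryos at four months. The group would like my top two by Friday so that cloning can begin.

My shortlist depends on lost fluorescence meaning lost transcription, and I cannot assume that here. G3GFP turns pale as cotton callus forms embryos, whereas sfGFP and Clover stay bright with an identical vector and promoter. Doubled 35S can drive a strong signal in four-month somatic embryos, so the faint control makes me suspect the protein. Any of these candidates could still be active.

For Friday, I can check the transgenes by PCR and compare reporter transcripts in callus and embryos by RT-qPCR. That gives me a provisional ranking.

Then I will rebuild the candidates with sfGFP and regenerate them beside two doubled 35S controls, one with each protein. I need several independent lines per construct, imaged as callus and stage-matched embryos at fixed settings, with empty-vector background subtracted. If the G3GFP/sfGFP control ratio drops across lines, the variant is implicated. If both controls fade, I must examine the promoter or tissue.

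The evidence on these variants is qualitative and from one cultivar, so I need those controls. A candidate qualifies only if its sfGFP fades while the sfGFP control stays bright.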